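This guidance is for holding awake mice at fever-range temperature (39.5 ± 0.5 °C for four hours) in a heated chamber when changing or comparing strains. A setting that suits one strain can overheat another. C57BL/6J mice reach the target with the chamber at 38.5 °C, whereas C58/J mice reach it at 33.5 °C, about 5 °C lower. At 38.5 °C, C58/J mice can exceed 40 °C. They are cooler than C57BL/6J at rest, so a low resting temperature is no assurance against overheating.

One possible explanation is that C58/J mice, which are hyperactive, generate extra heat by moving. They might instead shed heat less well, or produce more metabolic heat regardless of movement. Whatever the cause, judge a setting by the body temperature it produces.

Check a new strain before committing to a setting. With a removal temperature agreed with your veterinarian, monitor two or three mice alongside your usual strain at about 33.5 °C, raising the chamber only if they level off below target. Confirm that the final setting keeps each mouse in range over a full four-hour session.

If the new strain runs hotter, the first thing to try is its own lower setting, starting with 33.5 °C for C58/J. Strains matched on body temperature in this way experience different air temperatures, so report both.

One way to run the session is to implant subcutaneous temperature transponders at least three days ahead and read them every 20 minutes, or more often while finding a setting. Give every mouse, including unheated controls, a 0.5 ml saline injection at zero, two and four hours. Afterwards, step the chamber through 32 °C, 28 °C, 23 °C and room temperature for 20 minutes each.

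The 5 °C difference holds for ten-week-old C58/J and C57BL/6J males, with temperature read under the skin. Treat it as a guide to how far strains can differ, and find each new strain's setting by measurement. For another sex, age, chamber or humidity, take the cheap precaution of starting low and watching the first session closely.

The usual 38.5 °C, at about 30% humidity, is right for young adult C57BL/6J males. It also suits Shank3B heterozygous males on a B6 background, so a new line does not always need a change. By default, keep the established setting for strains already confirmed in your chamber, and check any other strain at a cooler setting first.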